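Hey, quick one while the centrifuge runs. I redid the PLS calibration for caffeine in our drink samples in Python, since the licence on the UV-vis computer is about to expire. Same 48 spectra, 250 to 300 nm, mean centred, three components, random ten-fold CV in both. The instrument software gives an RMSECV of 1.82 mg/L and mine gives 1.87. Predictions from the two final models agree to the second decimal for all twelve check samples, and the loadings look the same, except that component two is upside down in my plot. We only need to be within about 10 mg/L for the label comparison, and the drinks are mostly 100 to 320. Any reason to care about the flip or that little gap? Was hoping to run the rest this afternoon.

No, neither matters, so go ahead and run the rest this afternoon.

The sign of a PLS component is arbitrary. Its scores and loadings flip together, so the signs cancel and the predictions stay the same. If you want the plots to match, multiply the component two scores and loadings by -1 when plotting.

The 0.05 mg/L gap is what you'd expect from two programs drawing different random folds from 48 spectra, and changing your Python seed would probably move it by a similar amount. Both errors are comfortably inside your 10 mg/L allowance. Agreement to the second decimal on all twelve check samples is the best evidence that you have reproduced the calibration.

Before the licence expires, export the raw spectra, reference concentrations, regression coefficients and check sample predictions as CSV, in case you can't open the instrument files afterwards.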